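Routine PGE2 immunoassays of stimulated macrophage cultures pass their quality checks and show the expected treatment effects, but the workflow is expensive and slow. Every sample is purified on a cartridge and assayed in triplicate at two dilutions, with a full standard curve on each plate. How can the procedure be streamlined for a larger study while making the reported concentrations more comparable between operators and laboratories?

Drop the cartridge step if a bridging study allows it, then run duplicates at one dilution. Culture supernatants can usually be assayed directly, and extraction adds operator variability.

- Compare direct and extracted results on about 20 samples spanning your treatments and concentrations. Set limits beforehand, such as bias within 15 to 20%, spike recovery of 80 to 120% and parallel dilutions. Keep extraction for any sample types that fail.
- Use existing data to choose one dilution per condition, aiming for 20 to 80% of maximum binding, and to confirm that duplicates suffice. This cuts six wells per sample to two. Repeat only out-of-range or discordant samples.
- Keep the full curve on each plate, in matching medium, because competitive assays drift too much to borrow one.
- Run low, middle and high pooled supernatant controls on every plate, from single-use aliquots stored at -80°C and shared between laboratories.
- Standardise the kit lot, calibrator, incubation, harvest time and four-parameter fit. Record cell number and medium volume too.
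- Check a few paired aliquots per treatment by LC-MS/MS with a PGE2-d4 internal standard. Macrophage ELISAs can read high despite passing quality checks, probably by detecting related prostanoids, though not in every kit or culture. Ratios near one support your kit. Otherwise, report relative changes in immunoreactive prostaglandins and use LC-MS/MS for absolute values. Avoid a single correction factor, since treatments can change the lipid mixture.

Before starting, exchange a blinded panel between sites. If sites still disagree, centralise the measurements. Balance treatment groups across plates so that plate effects can't masquerade as biology, and spend the savings on biological replicates.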